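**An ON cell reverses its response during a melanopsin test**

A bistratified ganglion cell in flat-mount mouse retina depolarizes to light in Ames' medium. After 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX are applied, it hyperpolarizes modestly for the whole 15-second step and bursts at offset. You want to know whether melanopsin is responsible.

Suspect surviving OFF input, unmasked by L-AP4. DNQX at this dose probably leaves some GluK1 kainate receptors working, whereas melanopsin would cause slow depolarization.

Wash in the GluK1 antagonist ACET at 1 μM, repeat the step, and compare its last five seconds with baseline. If the hyperpolarization largely disappears, yet persists in time-matched controls without ACET, attribute it to the OFF pathway.

Not every lab finds residual signaling, so test your own tissue this way. Use membrane voltage, because population spike recordings can hide the leak.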